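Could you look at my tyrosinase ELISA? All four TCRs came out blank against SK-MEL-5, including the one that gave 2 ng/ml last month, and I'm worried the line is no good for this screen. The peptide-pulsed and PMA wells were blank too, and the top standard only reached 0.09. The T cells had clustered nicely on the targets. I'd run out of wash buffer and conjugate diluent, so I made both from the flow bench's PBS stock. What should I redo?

Redo just the ELISA, using your saved supernatants if you have them. A top standard of 0.09 means detection failed, so this plate says nothing against SK-MEL-5. My best bet is sodium azide in the flow bench's PBS, since it inhibits HRP and would have been in both your conjugate diluent and your washes.

Check the label or ask whoever made the stock. To confirm, dilute the conjugate to working strength in the suspect diluent and in fresh azide-free diluent, leave both for 20 to 30 minutes, then add 10 µl of each to 100 µl of TMB. If only the fresh preparation turns strongly blue, you have your answer. If neither does, try new TMB, then new conjugate. If both do, suspect a degraded standard or a missed or incorrect antibody step, with the antibodies likelier because your PMA wells were blank too. Also check that the stock wasn't 10X.

Make new wash buffer from azide-free PBS with 0.05% Tween-20, and use the kit's specified diluent, commonly 1% BSA in PBS. Run a strip or two of standards and blanks before committing your samples. The top standard should return to its usual value, typically above 1.5. If it stays flat, coat again and use fresh standard and detection antibody, or borrow a working kit.

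Then run the supernatants on a new plate, adding a 1:10 dilution because 2 ng/ml is above many kits' range. The peptide and PMA wells may need 1:50. Samples kept frozen, or refrigerated for a few days, should be fine. If none remain, repeat the coculture unchanged and freeze a spare aliquot.

The clustering is encouraging, though it doesn't prove recognition. I'd only check the line's tyrosinase expression if a working ELISA shows last month's good TCR responding to pulsed SK-MEL-5 but no longer to unpulsed cells.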